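A biochemist would naturally assume that an active biotin-tagging enzyme tags itself. Unfused AirID shows no such labelling, possibly for want of exposed lysines, although it readily labels a suitable substrate. The self-labelling check rejects a good enzyme.

Likewise, bacteria that escape engineered dependence on a cell-wall ingredient can go uncounted on ordinary agar, probably because they burst before forming colonies. A protective medium reveals more. Both standard tests impose a condition beyond the activity sought.

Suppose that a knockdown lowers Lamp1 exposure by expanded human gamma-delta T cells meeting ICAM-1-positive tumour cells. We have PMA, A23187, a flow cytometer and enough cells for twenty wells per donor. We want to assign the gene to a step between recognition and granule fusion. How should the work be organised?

Adding the drugs to a coculture might impose its own condition. Where the enzyme must accept a tag and the bacterium stay whole, the lymphocyte may have to adhere, and intact secretory machinery could be scored as defective. In mouse CTLs, the drugs bypass TCR signalling but can leave integrins necessary. Findings vary by laboratory, so verify this for gamma-delta cells. Unlike protective agar, omitting targets may shrink the signal, so contact also needs direct testing.

1. Measure Lamp1 and CD69 at 90 minutes with nothing, drugs, targets, and both. Start at 10 ng/mL PMA and 1 µM A23187.
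2. Include 10 µg/mL LFA-1 blocker and isotype.
3. Subtract drugs-only Lamp1 from the combined value. Selective loss of this difference suggests failed contact, even with normal CD69.
4. Measure conjugation, ICAM-1 adhesion and pulling. Investigate granule machinery once these prove intact.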